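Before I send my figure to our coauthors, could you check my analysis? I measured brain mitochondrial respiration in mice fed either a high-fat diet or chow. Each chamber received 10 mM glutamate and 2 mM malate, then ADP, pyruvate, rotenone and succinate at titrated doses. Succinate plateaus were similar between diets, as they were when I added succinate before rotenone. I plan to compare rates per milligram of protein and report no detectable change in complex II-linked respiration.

Your plan is sound. Similar succinate rates can mislead when a run begins with α-ketoglutarate and malate, which can suppress both groups despite rotenone, probably by letting oxaloacetate inhibit complex II. Your chambers started with glutamate, which favours oxaloacetate removal, and received no α-ketoglutarate, so that concern does not apply. Average the technical replicates for each mouse, compare the absolute rates between diets, and give the difference with its confidence interval. You can then send the figure with the conclusion you proposed.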